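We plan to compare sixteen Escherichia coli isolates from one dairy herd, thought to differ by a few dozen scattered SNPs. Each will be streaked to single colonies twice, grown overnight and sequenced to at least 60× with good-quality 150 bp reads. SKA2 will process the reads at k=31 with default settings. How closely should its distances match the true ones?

Mixed cultures are the usual worry with farm samples, but two rounds of colony purification make them unlikely.

Less obviously, the software applies a pass mark before anyone sees the candidates, and pass marks undercount whenever real cases fall beneath them. Screening engineered cells for extra CRY1 protein can reject working clones in this way, possibly because feedback lowers their total protein.

SKA2 requires five sightings of a k-mer. To do harm, that rule needs true counts that often dip below five. At about 20× they do, after quality filtering, so most SNPs can disappear and isolates look too alike unless `ska cov` is used to choose a lower count, usually 3.

Our shallowest isolate, however, will have 60×. Its k-mer coverage is 60 × 120/150, or 48, before quality filtering, which leaves ample room above five. We keep the defaults and expect distances close to the truth, missing only the few SNPs that lie in repeats or very near another variant.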